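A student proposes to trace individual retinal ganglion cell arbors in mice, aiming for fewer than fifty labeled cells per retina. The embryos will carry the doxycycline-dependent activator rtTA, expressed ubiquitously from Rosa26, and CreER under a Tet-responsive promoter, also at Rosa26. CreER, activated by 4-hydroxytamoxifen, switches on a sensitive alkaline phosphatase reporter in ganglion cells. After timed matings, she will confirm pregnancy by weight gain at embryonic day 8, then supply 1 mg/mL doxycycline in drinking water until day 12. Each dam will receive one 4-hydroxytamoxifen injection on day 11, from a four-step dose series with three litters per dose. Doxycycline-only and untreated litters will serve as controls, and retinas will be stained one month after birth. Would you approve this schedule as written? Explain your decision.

Let's start with whether this can be sparse enough. A sensitive reporter records even rare leaky recombination, but CreER is gated twice here, and the two controls will expose any background. Injection on day 11 could mark progenitors and give small clusters, though ganglion cells are a small share of their progeny and the dose series should find a workable density. Nor does drug delivery worry me much, since doxycycline crosses the placenta and has three days to act.

That assumes the promoter can still respond on day 8, though. Tet switches were developed in cultured cells, where you pick a clone that stays inducible. This copy has to pass through implantation, when the embryo methylates much of its genome, roughly between days 4.5 and 6.5. Limited experimental evidence suggests that Tet promoters are prone to silencing when left idle, and that activity can protect them. Waiting for weight gain leaves this one idle through exactly that window.

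Would Rosa26 protect it? The locus keeps its own promoter active, which should secure rtTA, but that doesn't guarantee access to an inserted minimal promoter. Could silencing even help, given that she wants so few cells? Perhaps, but it would probably vary between embryos, and no amount of 4-hydroxytamoxifen can activate CreER that was never made. She could wait about six weeks for twelve litters of blank or erratic retinas, with equally blank controls that explain nothing.

Starting earlier costs only some medicated water for females that turn out not to be pregnant. It shouldn't move the main labeling time, which the injection sets. It may raise the cell count, but that can be titrated down, and the doxycycline-only litters will show any added leak.

So I wouldn't approve it as written. Silencing is a risk I can't establish for this allele, but I'm fairly confident the change is worthwhile. Start doxycycline on the morning of the plug, including in the doxycycline-only controls, continue to day 12, and keep the injection series as planned.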